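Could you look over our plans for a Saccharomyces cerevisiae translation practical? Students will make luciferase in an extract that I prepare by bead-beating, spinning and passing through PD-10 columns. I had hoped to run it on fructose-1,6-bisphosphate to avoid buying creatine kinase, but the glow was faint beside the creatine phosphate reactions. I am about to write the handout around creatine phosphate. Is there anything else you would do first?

I would first prepare extract without the PD-10 step. Fructose-1,6-bisphosphate (FBP) supplies ATP through the yeast's own glycolytic enzymes, and the column probably takes away small molecules they require. Creatine phosphate with added kinase has no such dependence, so your comparison leans in its favour.

Split a fresh clarified batch and put only half through the column. Give each half each energy source at 20 mM, with extract making up 35% of the reaction. Read the same luciferase in all four conditions, alongside blanks lacking template.

Please do not substitute a cofactor supplement for this test. The missing components are unknown, NAD plus phosphate does not seem to replace them, and extra NAD may even hurt crude reactions.

Then adjust FBP jointly with magnesium, potassium, HEPES and nucleotides, giving creatine phosphate its own optimisation.

In Pichia, omitting desalting can take FBP from last place to roughly a twofold lead, although support for that figure is limited. FBP can power Saccharomyces extract too, but it has not been shown to win there. If it keeps pace in several of your own batches, write the handout around crude extract and FBP.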